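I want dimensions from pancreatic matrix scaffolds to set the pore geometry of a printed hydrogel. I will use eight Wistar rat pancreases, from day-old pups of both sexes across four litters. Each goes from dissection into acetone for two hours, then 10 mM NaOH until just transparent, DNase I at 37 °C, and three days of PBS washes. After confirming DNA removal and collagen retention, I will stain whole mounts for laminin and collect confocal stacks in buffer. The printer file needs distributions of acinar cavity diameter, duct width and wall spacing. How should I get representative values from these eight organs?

Before deciding how to average, I need to know whether these cavities keep their size once emptied. Reading architecture from a decellularized organ works best when a mature collagen framework holds its shape without cells. A day-old pancreas has sparse, lightly crosslinked matrix, and its thin acinar basement membranes are supported largely by the cells inside. Acetone may shrink it, alkali may swell it or strip laminin, and three days of washing leave time for collapse. I think distortion is likely, although I cannot predict its size.

My existing checks would miss this, since a collapsed scaffold can be free of DNA and retain all its collagen. Imaging in buffer avoids drying but cannot reverse earlier damage. Sample size concerns me less, because eight pups across four litters should give a workable design estimate, and large sex differences seem unlikely at this age. More animals would only make a processing bias more precise. Ducts may also hold up better than acini, so one shrinkage factor would not necessarily repair the numbers.

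I will split each pancreas at dissection, fixing one portion in paraformaldehyde with its cells intact and processing the adjacent portion as planned. Both will be stained for laminin and imaged in buffer at matched depths, using randomly placed stacks to measure cavity diameter, duct width and wall spacing in three dimensions between laminin boundaries. Each pup will contribute equally to the distributions, with medians and spreads shown by litter. If the paired portions agree within the printer's tolerance, I will use the scaffold values. Otherwise, the intact tissue will supply the neonatal geometry for the print file.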